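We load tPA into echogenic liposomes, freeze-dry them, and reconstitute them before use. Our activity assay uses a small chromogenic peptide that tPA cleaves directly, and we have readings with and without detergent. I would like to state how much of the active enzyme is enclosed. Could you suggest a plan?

Enclosed tPA can cleave small peptides in these liposomes, so your comparison may count it as external. Instead, assay matched aliquots with buffer (A), excess PAI-1 (B), detergent (C), and detergent followed by PAI-1 (D). This inhibitor reaches only exposed enzyme, so activity persisting in B but lost in D is your answer. Report **100 × B/A**, with 100 × D/C as background.

Results differ among labs, so check whether C, corrected for detergent effects on free tPA, clearly exceeds A. If so, use 100 × [1 − (A − B)/C] with that corrected value.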